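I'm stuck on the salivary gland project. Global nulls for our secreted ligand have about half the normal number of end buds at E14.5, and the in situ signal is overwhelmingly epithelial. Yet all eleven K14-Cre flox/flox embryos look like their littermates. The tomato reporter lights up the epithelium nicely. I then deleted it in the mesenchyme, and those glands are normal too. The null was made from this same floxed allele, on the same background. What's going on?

My best bet is that K14-Cre deletes too late or too incompletely. Tomato recombines more easily than many floxed alleles, and a red gland at E14.5 doesn't tell you when deletion happened. With a secreted ligand, early production or a few escaping cells can supply the whole bud.

Check mutant glands at E12.5 and E13.5 with a probe confined to the floxed exon, such as BaseScope, or by qPCR for that exon on separated epithelium. Look particularly at the end buds. If transcript persists, cross K14-Cre; null/+ males to flox/flox females so that only one allele needs deleting. Also try an independent epithelial driver. If timing is the problem, use an earlier one such as Shh-Cre, with Cre-positive controls because it disrupts one Shh allele. Early onset doesn't guarantee complete deletion, though, and a later driver can reveal a defect that an earlier one misses. This doesn't hold for every tissue or allele, so check exon loss with each driver, including any outside the epithelium.

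If epithelial loss is early and complete, the next possibility is that either compartment supplies enough. Weak mesenchymal expression can suffice, and combining your two drivers tests that.

Otherwise, the ligand comes from elsewhere, or the nulls are simply delayed. Check their limb staging, and culture null and control E13 glands for 48 hours, with and without recombinant ligand. Nulls that branch normally without supplementation point to a systemic cause, while a persistent defect rescued by ligand supports a local requirement.

I wouldn't collect more of the same cross, since eleven embryos would have revealed a halving. For now, report no defect detected in either conditional at E14.5, with a requirement in either tissue still open until deletion is verified.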